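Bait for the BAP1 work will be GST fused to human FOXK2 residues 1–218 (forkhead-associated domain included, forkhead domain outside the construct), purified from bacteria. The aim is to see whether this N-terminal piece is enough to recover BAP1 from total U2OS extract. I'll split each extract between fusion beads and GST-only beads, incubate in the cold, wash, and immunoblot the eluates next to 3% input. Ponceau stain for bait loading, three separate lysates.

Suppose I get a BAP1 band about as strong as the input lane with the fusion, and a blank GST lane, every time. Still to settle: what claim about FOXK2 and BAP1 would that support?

Let's ask what a GST pull-down relies on. It works best with a bait that folds by itself in bacteria and needs no mammalian modification to bind. A forkhead-associated domain is a compact, independently folding module, so it suits the method. These domains typically recognise phosphothreonine, which might make us worry about bacterial expression, but the phosphate belongs on the partner. Our partner comes from U2OS cells, where it can be phosphorylated normally. Phosphatases in the extract could weaken recovery, so inhibitors are sensible, but that would not create a positive band.

Next, transcription factor baits can recover chromatin proteins simply because both stick to the same DNA. For that to explain our band, the fragment would need appreciable DNA binding of its own. We have left out the forkhead domain, which removes the obvious route, so this is unlikely to dominate. The blank GST lane, with comparable Ponceau loading, also argues against sticking to the tag or beads. A nuclease-treated sample would be an easy confirmation.

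Finally, we are offering the bait a whole extract, and BAP1 lives in complexes with proteins such as HCF-1 and the ASXL family. One of its partners could provide the contact. That is a real limit on claiming direct binding, but our question was whether the fragment can recover BAP1, and either route meets that test.

We can therefore say that FOXK2 residues 1–218 are sufficient to associate with endogenous BAP1 in U2OS extract, without the forkhead domain or the rest of the C-terminal region in the bait. A band matching the input means roughly 3% recovery if we loaded the whole eluate, which is respectable for a pull-down. We have not shown that the contact is direct, that this region is necessary in full-length FOXK2, or that the forkhead-associated domain itself is responsible. A mutation in its phosphothreonine-binding pocket would be the natural next test.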